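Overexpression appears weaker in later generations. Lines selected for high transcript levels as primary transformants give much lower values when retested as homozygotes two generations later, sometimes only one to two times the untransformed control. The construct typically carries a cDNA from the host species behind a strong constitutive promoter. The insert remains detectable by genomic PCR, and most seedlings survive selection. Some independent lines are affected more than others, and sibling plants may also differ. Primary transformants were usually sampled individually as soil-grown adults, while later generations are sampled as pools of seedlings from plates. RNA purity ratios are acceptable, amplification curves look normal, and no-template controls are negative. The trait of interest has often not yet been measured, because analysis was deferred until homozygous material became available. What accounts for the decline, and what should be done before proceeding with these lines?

Transgene silencing is the likeliest cause, especially as lines and siblings differ, but the change in sampling must be excluded first. Neither genomic PCR nor marker resistance shows that the cDNA is still expressed.

- Silencing is favoured by strong promoters, multiple copies and homozygosity. Loss of both transgene and native transcripts suggests cosuppression, which small RNA analysis can confirm, while promoter methylation suggests transcriptional silencing. The remedy is to choose stable, single-copy lines.
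- Developmental stage can alter the ratio, because higher native expression in seedlings shrinks the fold change. Compare matched tissues using two validated reference genes.
- Selecting the highest single measurements guarantees some decline on retesting, and pools may include silenced or segregating plants. Test individuals and confirm homozygosity, particularly where some seedlings fail selection.
- Less often, a fall in native expression may mask an active transgene, since coding-region primers count both. Arabidopsis overexpressing THIC and THI1 together can have normal totals yet high free thiamin, apparently for this reason. Other pathways may differ, so check with primers for untranslated regions unique to each copy.

Before proceeding, grow the earliest available seed, homozygotes and null segregants together in soil without selection. Sample six to eight adults per group as you did originally, and assay transgene and native transcripts separately, with controls lacking reverse transcriptase. Restored expression implicates stage or growth conditions, whereas low transgene expression in homozygotes beside high expression in hemizygotes indicates dosage-dependent silencing.

Measure the trait in those same plants before discarding any line for its total transcript, and keep at least three stable, independent lines. If too few remain, revisit moderate expressers or retransform using a native or milder promoter.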